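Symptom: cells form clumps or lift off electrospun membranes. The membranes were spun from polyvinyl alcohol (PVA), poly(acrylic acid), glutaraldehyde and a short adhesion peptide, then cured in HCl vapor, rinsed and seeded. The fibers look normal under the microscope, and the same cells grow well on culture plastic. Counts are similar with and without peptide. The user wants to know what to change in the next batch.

This pattern arises when water, buffer or medium is the first liquid to reach the cured membrane. The fibers survive, but the blended peptide seeps out over about a day, leaving a surface that behaves like plain PVA. Neither extra peptide nor a soak in 1 M HCl fixes it.

Make a fresh batch and change the first soak.

1. Cure promptly and store dry under vacuum.
2. Without rinsing, immerse in 1 M NaOH for 12 hours at room temperature. Wear gloves and goggles, as it is corrosive. This step retains the peptide without separate coupling.
3. Wash with medium until the pH holds at that of fresh medium.
4. Mount, expose to ultraviolet light for 12 hours, and soak in medium for 6 hours at 37 °C before seeding.

To confirm the repair, shake cultures at 50 rpm for 10 minutes a few hours after seeding. Count attached and floating cells against NaOH-treated, peptide-free membranes.

Evidence is limited to one formulation. For whole proteins, alkali-sensitive peptides or polyester fibers, consider coating or coupling after washing.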